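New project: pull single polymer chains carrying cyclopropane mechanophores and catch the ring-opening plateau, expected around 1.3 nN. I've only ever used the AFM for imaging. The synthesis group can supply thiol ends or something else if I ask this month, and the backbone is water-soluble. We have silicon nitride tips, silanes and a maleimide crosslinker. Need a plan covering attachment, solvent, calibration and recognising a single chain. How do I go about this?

Ask for primary amines at both ends and attach through amide bonds, because ordinary thiol-maleimide links can fail before your plateau. Stretching can strengthen those links by promoting hydrolysis of their succinimide ring, but a covalently caught chain pulled straight to rupture gets little chance to benefit. Request chains at least 100 nm long with many mechanophores, plus a mechanophore-free control.

1. Plasma-clean tips and glass, treat with 2% aminosilane in dry toluene for an hour, rinse and cure at 110 °C. Convert to acids with succinic anhydride, then activate with EDC/NHS.
2. Couple polymer to the glass at about 0.01 to 0.1 mg/mL, pH 8, and rinse. Use a freshly activated tip, since NHS esters fade within hours.
3. Work in filtered PBS, avoiding Tris, which competes for coupling.
4. Choose levers near 0.1 N/m. Measure deflection sensitivity on bare glass in liquid, then each lever's thermal spring constant.
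5. Press at 0.5 nN for 1 to 3 seconds and retract at 300 nm/s. Expect thousands of attempts, diluting until under one in ten catches anything.
6. Accept curves with one final rupture that overlay after normalising by length. The plateau should scale with chain length, be absent in the control, and not recur on restretching if opening is irreversible.

If thiols are much easier to make, use your crosslinker and hydrolyse the adduct overnight at pH 8.5 to 9 to strengthen it. That only protects the pre-attached end, so request one thiol and one amine.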